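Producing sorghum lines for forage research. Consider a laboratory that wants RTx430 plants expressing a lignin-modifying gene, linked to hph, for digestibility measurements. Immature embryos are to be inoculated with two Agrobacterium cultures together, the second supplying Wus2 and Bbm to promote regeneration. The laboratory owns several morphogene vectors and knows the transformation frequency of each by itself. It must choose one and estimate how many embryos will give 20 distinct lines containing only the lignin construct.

Most workers would pick the vector with the highest frequency by itself. That figure, however, describes cells that receive the morphogenes, while the desired plants come from cells that do not. A vector effective alone can fail as a helper. In RTx430, an Axig1:Wus2 vector can yield no trait plants in a mixture, although this rests on little evidence. Insufficient WUS for neighbouring cells might explain it, as might other vector differences or embryo and culture conditions.

The sound starting point is pGL190, a working helper in which PLTP controls Wus2 and Bbm. Any alternative should be tested beside it on portions of one embryo batch, with an identical trait culture and with each culture also applied separately.

The host is thymidine-auxotrophic LBA4404 bearing an accessory virulence plasmid. Suspensions are prepared at OD550 0.7 in medium containing 200 µM acetosyringone and 0.005% Silwet, and one part helper is added to nine parts trait. Embryos 1.5–2 mm long are infected for five minutes, co-cultivated in darkness for seven days at 24°C, and rested for another seven. Maturation takes place on 20 mg/L hygromycin, and rooting is unselected.

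PCR for the trait, hph and Bbm then eliminates escapes and morphogene carriers, the latter making up about a third to a half of trait-positive plants. Because plant totals can exaggerate events more than twofold, regenerants from a common embryo are distinguished by adaptor-ligation PCR, with wild type revealing background bands.

The embryo requirement is 20 divided by the independent, morphogene-free events obtained per embryo. A reporter with pGL190 gives roughly 0.10–0.12, suggesting about 200 embryos, but a lignin gene may behave differently and the laboratory's first batches should set the rate.

Failure of both mixtures calls for inspection of delivery, selection, embryos and the trait. An alternative that equals pGL190 is retained, and when only pGL190 succeeds, production proceeds with pGL190.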